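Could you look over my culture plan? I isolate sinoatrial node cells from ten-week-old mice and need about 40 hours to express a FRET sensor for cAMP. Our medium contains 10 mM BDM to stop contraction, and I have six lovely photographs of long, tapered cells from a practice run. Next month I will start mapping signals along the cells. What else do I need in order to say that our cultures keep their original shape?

You need whole-field measurements, and I would change the supplement. By 40 hours, cells in BDM tend to shorten and round up as they do without an uncoupler. A few still look fresh, enough to supply your photographs.

Use 20 µM (S)-nitro-blebbistatin, which preserves length and spindle fraction. Ordinary blebbistatin at about 6.5 µM preserves length, but loses a few spindles, and its autofluorescence interferes with FRET.

1. Plate on laminin with drug and 10% serum. After four hours at 37°C, change to serum-free medium with drug and vector. Wash the drug out before recording signals.
2. Divide about three pilot isolations among the new drug, BDM and no supplement.
3. Photograph random, wide fields at 0 and 40 hours, noting cells per field to catch detachment.
4. Report 100 × elongated cells / all cells, rounded ones included. Also report midline length, saying which cells you measured.

Results vary between laboratories, so let this pilot confirm the effect and set your sample size.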